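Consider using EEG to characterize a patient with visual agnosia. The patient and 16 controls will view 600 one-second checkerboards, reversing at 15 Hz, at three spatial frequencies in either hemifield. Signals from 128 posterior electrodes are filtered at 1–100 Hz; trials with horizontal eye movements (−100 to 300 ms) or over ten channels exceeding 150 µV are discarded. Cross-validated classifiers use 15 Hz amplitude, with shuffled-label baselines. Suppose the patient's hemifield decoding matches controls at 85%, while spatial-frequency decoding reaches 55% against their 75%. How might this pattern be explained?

I start with what each classifier needs. Hemifield can be read from which side of the scalp responds more strongly, whereas spatial frequency requires finer differences in amplitude and topography. Assuming three-way classification, 55% is well above the 33% chance level, so that information is reduced but present.

Could the patient simply produce more eye or muscle artifact, which would not cancel against controls? The filter and rejection rules let some through, including eye movements after 300 ms. But slow ocular signals have little power at 15 Hz, and muscle activity is broadband and unlikely to track spatial frequency. To cost 20 percentage points, either noise or poor fixation would have to be substantial, and I would expect hemifield decoding to suffer too. At 85%, that is neither at ceiling nor reduced, so I consider this unlikely. Comparing noise in neighbouring frequency bins would be an easy check.

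I also wonder whether the patient effectively sees the same stimuli. Uncorrected blur would weaken fine checks while sparing lateralized responses to coarse ones. It would have to be strong enough to erase real differences between conditions, and it could even make the finest pattern easier to identify by its weak response. With ordinary corrected acuity, I would not favour this explanation.

My likeliest reading is therefore that coarse retinotopic organization is preserved, while visual cortical populations respond less distinctly to different spatial frequencies. That could reflect damage to early or intermediate visual areas, or lost feedback from damaged ventral cortex, and it could contribute to poor form perception. Scalp decoding cannot choose between those sources or show that the deficit causes the agnosia. I would confirm that 55% lies outside the controls' spread, then compare the confusion matrix and response amplitudes with behavioural contrast sensitivity to see which frequencies are affected.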